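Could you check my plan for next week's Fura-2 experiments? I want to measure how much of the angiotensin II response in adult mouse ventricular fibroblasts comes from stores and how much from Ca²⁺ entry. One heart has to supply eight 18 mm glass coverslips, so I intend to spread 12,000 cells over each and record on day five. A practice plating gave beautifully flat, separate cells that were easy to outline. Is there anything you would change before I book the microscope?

I would change the seeding. An 18 mm coverslip has an area of about 254 mm², so you would start below 50 cells/mm². Kept that sparse on glass, these fibroblasts become myofibroblast-like within about five days. They express α-smooth muscle actin (α-SMA), release less Ca²⁺, and may show no measurable entry, which would distort the very balance you want to measure.

Aim for a local density above about 300 cells/mm². That means attached cells divided by wetted area, πd²/4 for a drop of diameter d. Ten thousand cells in a 5 mm spot give about 500 cells/mm², so you already have enough.

1. Pre-plate the heart's non-myocyte fraction in a 25 cm² flask with 10% serum, and change the medium after two hours.
2. At 24 hours, trypsinize for about three minutes, wash, count, and resuspend at 1,000 cells/µL.
3. Put 10 µL in the center of each dry coverslip. Keep the drop no wider than about 6 mm.
4. Let the cells attach for one to two hours in a humidified incubator without drying, then gently add 1–2 mL of medium.
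5. Replace serum with 0.01% bovine serum albumin at least 24 hours before recording.
6. Image inside the patch, away from its thin rim. Where cells touch, draw a small region within each one.

Count nuclei per area and stain a spare coverslip for α-SMA, which should be largely absent. Controls should answer 100 nM angiotensin II with a brief peak in Ca²⁺-free solution, followed by a smaller, sustained rise when you restore 2 mM Ca²⁺.

The density target rests on limited evidence in medium 199. If entry is missing, check density and α-SMA first, then try a range of densities under your own conditions.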